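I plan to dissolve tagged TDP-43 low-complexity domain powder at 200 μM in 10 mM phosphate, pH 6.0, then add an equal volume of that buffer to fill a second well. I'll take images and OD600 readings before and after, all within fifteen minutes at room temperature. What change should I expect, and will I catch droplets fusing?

Most people would worry about fibrils, but fifteen minutes is well inside the roughly three-hour lag expected at your final concentration.

More relevant is that you start with a self-adhering material at high loading, where crowding can suppress a signal and dilution can restore it. NMR users meet this when clumping hides a folded protein's core signals, which can return with dilution and mild detergent.

Your first reading could similarly understate condensation, suggesting that you are near saturation and that dilution will dissolve the droplets. With this domain, expect more and larger droplets within minutes, and perhaps twice the turbidity. The evidence is thin and the mechanism unproven.

Even 100 μM, though, is probably too much protein for fusion, since droplets prepared directly at that concentration stay below 1 μm and merely stick. Continue down to about 40 μM, or prepare that concentration fresh, confirm the pH, and look for merging droplets of 2–4 μm.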